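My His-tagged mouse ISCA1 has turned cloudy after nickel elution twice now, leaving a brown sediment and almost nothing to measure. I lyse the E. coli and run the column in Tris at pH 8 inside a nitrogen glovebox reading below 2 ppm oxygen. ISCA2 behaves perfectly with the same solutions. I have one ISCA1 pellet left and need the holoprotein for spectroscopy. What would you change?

I would try the open bench. Unlike ISCA2, this protein can precipitate under anaerobic conditions and still emerge from an aerobic preparation soluble, almost fully loaded and able to donate its [2Fe–2S]. The cause is unknown and experience elsewhere is mixed, so first run small, equal portions inside and outside the box.

Work cold with the same solutions, elute with 200 mM imidazole, and clarify. Then let the absorption spectra rule, since a brown, iron-rich sample could hold a cluster that air has converted or relocated.

If the traces differ, remain in the box and explore other buffers. If they coincide, scale up the route recovering more cluster, using moles of soluble monomer × occupancy / 2, where occupancy is the smaller per-monomer value of iron or sulfide. If the box again leaves nothing, seek independent confirmation: compare the purified protein's Mössbauer spectrum with those of induced and uninduced cells, all from fresh ⁵⁷Fe-labeled cultures.

Test a freeze–thaw before storing the batch. Later transfer reactions still belong under nitrogen.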